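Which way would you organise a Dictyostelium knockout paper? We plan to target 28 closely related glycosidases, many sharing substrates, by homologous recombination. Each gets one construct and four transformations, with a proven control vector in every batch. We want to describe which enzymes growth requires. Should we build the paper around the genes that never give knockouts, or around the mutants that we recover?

People will ask about bad batches of cells, but your control vector will reveal those. The weaker point is treating a blank outcome as a positive identification. Small error rates add up when nearly everything tested is a true negative. Wildlife surveys overstate occupancy this way, as old droppings on vacant plots are occasionally recorded as fresh.

Your spare enzymes are the vacant plots, and awkward constructs or loci could make several seem indispensable. In malaria parasites, thin evidence suggests that about one dispensable gene in six resists repeated selection-linked disruption. For your amoebae this is only a suspicion, so measure the rate with new constructs against known dispensable genes.

Build the paper around verified mutants. List the rest as "undetermined (no knockouts recovered)", since most could be non-essential. Promote one to essential only after an independent test, such as confirmed conditional inactivation, stops growth.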